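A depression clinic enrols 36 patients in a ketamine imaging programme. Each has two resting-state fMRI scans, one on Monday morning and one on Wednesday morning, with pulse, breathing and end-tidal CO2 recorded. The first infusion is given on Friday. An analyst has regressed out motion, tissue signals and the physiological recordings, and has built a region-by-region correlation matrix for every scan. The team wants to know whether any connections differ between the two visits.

**Question 1. When can this sort of clean-up mislead in ketamine imaging?**

It can mislead when one scan is acquired under the drug. Altered physiology or movement adds structured artefacts that survive regression and resemble stronger connectivity. Mostly positive changes can then turn mostly negative once noise is removed by independent component analysis (ICA). That design calls for pipelines with and without ICA, plus phase-randomised regressors to check the effect of regressor count.

**Question 2. Does that mechanism operate between these visits?**

It does not. Scanning ends on Wednesday and dosing begins on Friday, so ketamine cannot have added artefact to either scan. These are two baselines with ordinary scanning noise, and the analyst's standard regression is reasonable.

**Question 3. How should the analysis finish?**

After routine motion and image quality checks, calculate atanh(r_Wednesday) − atanh(r_Monday) for each connection in each patient. Test the mean against zero, controlling the false discovery rate across connections. Report any differences as between-visit changes in pretreatment BOLD connectivity, and state the clean-up used.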